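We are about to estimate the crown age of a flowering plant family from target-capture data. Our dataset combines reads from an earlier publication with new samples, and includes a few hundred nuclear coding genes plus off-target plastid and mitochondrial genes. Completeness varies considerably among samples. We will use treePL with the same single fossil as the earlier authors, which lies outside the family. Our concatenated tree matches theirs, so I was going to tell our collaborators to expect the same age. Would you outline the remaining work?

Tell your collaborators that the age could differ substantially. Matching trees establish branching order, whereas the date is roughly the calibration age times the crown's depth divided by the calibrated node's depth, measured in substitutions per site. A pipeline that treats divergent outgroups or gappy samples differently can change that fraction. Even with identical reads and the same fossil, an age can move by a third or more. Resampling sites or genes will not warn you, because each replicate comes from the same processed data.

The first three tasks below matter most.

First, rebuild the earlier authors' pipeline and check that you can recover their date from their samples. Then align your full set of loci and samples by at least two reasonable methods, one of which respects codons.

Second, make lenient, intermediate and strict versions of each alignment, for example by requiring 15%, 50% and 80% of genes in each sample. Suit the thresholds to your recovery, without losing the taxa that define the family crown or calibrated node.

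Third, estimate branch lengths anew, cross-validate smoothing and date bootstrap trees for each version, always using the same calibration.

Fourth, date the plastid and mitochondrial sets individually. Put little trust in mitochondrial genes that vary little and are unevenly recovered.

Fifth, follow up any intervals that do not overlap. Compare their depth fractions, examine outgroup alignments and long terminal branches, and swap one processing step per run. Repeat with matching taxa to see whether sampling explains the gap.

Sixth, test different calibration ages and clock models on your preferred, youngest and oldest versions, basing the preference on data quality.

Finally, present a table of all dates and intervals. Make the span of defensible analyses your main result, and call it a sensitivity range, since it has no 95% interpretation.

The evidence for large shifts is taxonomically narrow. It does not isolate the aligner's role or establish which ages are correct, so let your own runs show the size and direction.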